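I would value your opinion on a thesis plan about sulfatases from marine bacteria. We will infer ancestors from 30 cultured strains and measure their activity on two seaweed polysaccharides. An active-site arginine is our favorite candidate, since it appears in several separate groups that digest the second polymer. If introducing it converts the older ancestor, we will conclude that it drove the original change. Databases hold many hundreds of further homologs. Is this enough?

No, conversion would show only that arginine is sufficient. In plant methyltransferases, a similarly recurring residue can reproduce a shift but leave that branch in a denser reconstruction that retains the shift. Sparse sampling probably merges separate gains, though alignment, tree or model could be responsible.

Check this risk in your sulfatases by adding all available homologs and rerunning the same pipeline. Examine the site's posterior probabilities at both nodes, count origins, and repeat with your original strains, random subsets and another tree or model. Write "likely historical cause" only if arginine holds its branch with a single origin.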